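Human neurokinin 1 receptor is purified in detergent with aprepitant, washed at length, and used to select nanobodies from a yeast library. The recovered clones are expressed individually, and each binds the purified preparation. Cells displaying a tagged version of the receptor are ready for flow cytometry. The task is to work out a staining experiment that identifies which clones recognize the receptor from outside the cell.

Selection rewards binding to whatever the preparation contains, which might include residual drug complexes or detergent-favored conformations. A selected clone may therefore need an occupied pocket on cells.

Its available targets then equal surface receptor number times L/(L + Kd), where L is its partner ligand's concentration and Kd is that ligand's dissociation constant. Plain buffer gives zero, mimicking an intracellular epitope. Holding L near 100 times Kd through acquisition gives 99% occupancy.

The partner is unknown, although aprepitant is likeliest. Hence, stain every clone separately with vehicle, aprepitant, an agonist, and at least two dissimilar antagonists before rejecting any.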